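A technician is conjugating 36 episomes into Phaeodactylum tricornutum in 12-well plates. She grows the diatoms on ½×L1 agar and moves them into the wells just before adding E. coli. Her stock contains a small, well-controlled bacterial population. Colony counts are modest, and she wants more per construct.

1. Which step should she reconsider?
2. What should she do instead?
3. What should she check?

1. Growing recipients on mineral agar is customary, but sacrifices yield. Prior growth with 5% LB roughly doubles both the cell harvest and the exconjugants from equal cell numbers.
2. She should fill wells with ½×L1 agar containing 5% LB and seed 4 × 10⁷ diatoms one day ahead, halving that for each extra day, up to four days altogether.
3. Sparse bacteria do not rule out LB, but she should watch microscopically for overgrowth. Because evidence is limited, she should also compare both growth media at matched diatom numbers.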